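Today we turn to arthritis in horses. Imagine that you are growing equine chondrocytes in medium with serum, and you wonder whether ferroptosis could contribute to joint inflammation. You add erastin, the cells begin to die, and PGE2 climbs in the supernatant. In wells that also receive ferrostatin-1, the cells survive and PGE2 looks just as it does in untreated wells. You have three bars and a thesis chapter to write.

Before you write, ask what ferrostatin-1 does by itself. It can reduce prostaglandin release from healthy cells, perhaps because synthesis needs some lipid peroxide. Suppose erastin quadruples output, while ferrostatin-1 cuts any cell's output to a quarter. Four times a quarter is one. Your rescue looks perfect, although erastin still has its entire effect.

We cannot assume how much suppression occurs in horse cartilage, so repeat the experiment with a fourth bar for ferrostatin-1 alone, and make sure it is quantifiable. Divide erastin by untreated, then divide the combination by ferrostatin-1 alone. Compare those ratios through the interaction in a two-way ANOVA on logged concentrations. If the second is close to one and clearly smaller, you have blocked the rise beyond the basal effect. If they are alike, your question remains open.

Now add a fifth bar for medium incubated without cells. Serum brings oxylipins, living cells consume them, and dead cells leave them behind. Only when erastin exceeds both this bar and the untreated one may you claim net release.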